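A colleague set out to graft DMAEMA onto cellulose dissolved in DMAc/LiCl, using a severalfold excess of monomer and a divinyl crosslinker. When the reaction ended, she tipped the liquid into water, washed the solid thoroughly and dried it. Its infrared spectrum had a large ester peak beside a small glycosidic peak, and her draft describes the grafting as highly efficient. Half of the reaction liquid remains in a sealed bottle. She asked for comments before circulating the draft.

Most of that ester peak could belong to polymer that was never grafted. The crosslinker can produce PDMAEMA microgel, roughly 30 µm across, even in a liquid that pours. Water regenerates cellulose around these particles, and no amount of washing dissolves them. The band ratio can end up ten or more times too high.

She should return to the bottle and remove the particles before any water goes in. Dilute the liquid fivefold with DMAc/LiCl (about 6.6 wt% LiCl), centrifuge at about 1,450 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Precipitate the filtrate in excess deionized water. Soak this solid and the pellet separately for about five days, renewing the water every two days, and vacuum-dry both.

The draft should report I(1724)/I(897) for the filtrate's solid, with the microgel mass listed separately. Comparison with her original ratio will reveal her own bias. The pellet should lack the 897 cm⁻¹ band, or cellulose has been lost to it. Even the new ratio is a relative index and cannot prove bonding.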